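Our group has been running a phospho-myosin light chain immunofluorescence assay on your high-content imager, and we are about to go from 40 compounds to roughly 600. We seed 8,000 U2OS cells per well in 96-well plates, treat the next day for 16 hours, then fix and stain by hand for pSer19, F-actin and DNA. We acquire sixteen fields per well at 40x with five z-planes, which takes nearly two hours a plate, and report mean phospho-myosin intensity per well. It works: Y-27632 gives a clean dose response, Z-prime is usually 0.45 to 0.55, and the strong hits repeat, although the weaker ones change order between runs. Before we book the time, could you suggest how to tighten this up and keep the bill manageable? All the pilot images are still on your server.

I would move to 20x, one autofocused plane and about four fields per well. That covers the same area with a twentieth of the images and should take roughly 10 to 20 minutes a plate. First reanalyze the pilot images using one plane and fewer fields to see where Z-prime falls off, then confirm 20x on one control plate.

Use those images to improve the readout too. Segment the cells, subtract background, exclude dead and mitotic cells, and take the median per-cell intensity. Compare that with phospho-myosin on actin fibers, and report cell count to flag toxicity.

Sixteen hours allows many indirect effects, so pilot a one-hour treatment if you want direct contractility regulators. Keep the overnight exposure if slower mechanisms matter. Use a dispenser and one antibody lot, fix by adding concentrated formaldehyde to the medium, and rest freshly seeded plates at room temperature for 30 to 60 minutes to reduce edge effects.

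With eight DMSO and eight Y-27632 wells spread across each plate, 600 compounds fit on eight plates, so two independent runs need about three to six imaging hours. Normalize within plates and retest hits as dose responses, since similar weak hits will always swap ranks. Save 40x stacks for those, and consider 384-well plates only if you have automated washing.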